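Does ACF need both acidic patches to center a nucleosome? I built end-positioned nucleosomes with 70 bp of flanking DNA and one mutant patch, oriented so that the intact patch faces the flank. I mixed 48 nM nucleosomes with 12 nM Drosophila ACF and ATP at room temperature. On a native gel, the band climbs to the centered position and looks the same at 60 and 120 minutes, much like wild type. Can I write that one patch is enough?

Not yet, because your centered band is probably an intermediate. ISWI moves the octamer toward its intact patch, so yours should continue to the far end, bringing the band back down. ACF binds as a dimer, so at most 12/(2 × 48), or one eighth, of your nucleosomes carry a pair at once. Sliding should also slow as the DNA ahead shortens. The descent can therefore take overnight to days.

Repeat with samples at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. Alongside, run 100 nM ACF, adding 15- and 30-second points, to see the likely destination sooner. Carry wild-type and no-ATP controls throughout, and quantify centered, end-positioned and free DNA bands as lane fractions.

Accept an endpoint only when late samples several-fold apart agree and resemble the excess-enzyme result. If movement stalls, give separate aliquots fresh ATP or enzyme. Identify the end by histone-DNA cross-linking, since both ends migrate alike.

The multi-day timing rests on qualitative evidence, so let your first long course set later schedules.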